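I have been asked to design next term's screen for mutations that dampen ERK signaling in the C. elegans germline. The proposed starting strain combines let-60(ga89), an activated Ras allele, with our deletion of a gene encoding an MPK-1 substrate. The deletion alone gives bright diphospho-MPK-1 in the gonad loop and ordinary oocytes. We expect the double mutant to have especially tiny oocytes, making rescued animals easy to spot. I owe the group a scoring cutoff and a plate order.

The whole screen depends on that double mutant being worse, and nobody has looked at it. Loss of rskn-1 also brightens the loop and spares the oocytes, yet it suppresses activated Ras and enhances weak mpk-1. If our deletion does likewise, my starting animals will look rescued before mutagenesis. A substrate could both carry the signal and feed back on it, although that explanation is unproven.

So the crosses come first. I will put the deletion into ga89 and into weak mpk-1, then measure oocytes beside wild type and the single mutants at 20 and 25 °C. If it shrinks the Ras oocytes further and corrects the large mpk-1 oocytes, we have an inhibitor and can keep the design. If it relieves Ras and worsens mpk-1, the gene promotes this output, and I will screen with ga89 alone.

Meanwhile, I will score early pachytene, midpachytene, loop and proximal oocytes separately, since Ras-driven small oocytes are attributed to activation in early pachytene. The cutoff and the order will wait for the oocyte measurements.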